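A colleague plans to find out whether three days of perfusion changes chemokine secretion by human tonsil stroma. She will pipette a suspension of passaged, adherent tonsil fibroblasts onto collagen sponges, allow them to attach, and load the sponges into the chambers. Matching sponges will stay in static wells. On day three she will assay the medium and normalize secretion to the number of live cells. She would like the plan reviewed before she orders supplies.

Tonsil, sponges and perfusion together call for a look at what is actually going into the chamber. Intact pieces of tonsil or adenoid release immune cells into the medium and decline in viability when they are perfused between sponges. For such pieces, embedding in 0.5% agarose is the better choice.

Her starting material, however, is a suspension of cultured fibroblasts. These cells came from a tonsil, but she has no piece of lymphoid tissue and no resident immune population to lose. What her cells require is open pores to settle into and a surface on which to attach and spread. Collagen sponges supply both. Plain agarose supplies neither, so changing the mount would deprive the fibroblasts of the support they need.

The rest of the design suits the question. The static cultures use the same scaffold, and normalizing to live cells allows for differences in growth. She should order the sponges, seed both groups equally, and run the experiment as written.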